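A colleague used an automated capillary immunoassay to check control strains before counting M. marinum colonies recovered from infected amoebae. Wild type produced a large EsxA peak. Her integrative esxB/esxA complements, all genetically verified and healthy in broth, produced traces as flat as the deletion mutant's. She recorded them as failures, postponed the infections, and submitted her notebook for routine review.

These clones should be reinstated. Like a blot, the capillary assay has a detection limit, and the EsxA needed for intracellular growth may lie below it. Growth near wild type is the better provisional expectation, though evidence is sparse and some clones may fail.

Preselect two or three and infect beside wild type and the mutant, at similar loads, in at least three independent experiments. From fold changes in colony counts at a preset time, calculate (complement − mutant)/(wild type − mutant). Report every clone, and accept those reproducibly approaching one, whatever their traces show.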